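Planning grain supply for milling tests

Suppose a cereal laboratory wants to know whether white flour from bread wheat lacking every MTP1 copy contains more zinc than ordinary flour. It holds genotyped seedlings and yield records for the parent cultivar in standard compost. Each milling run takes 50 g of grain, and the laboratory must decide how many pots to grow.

Those yield records come from plants whose nodes shield the flowers from surplus zinc. Knockouts lack this protection, so unsupplemented compost can leave them wholly male- and female-sterile. Even half-zinc soil yields no selfed grain, and extra pots cannot compensate. Instead, wash seedling roots clean, transplant into equal volumes of sand and perlite, and give a complete feed with only 0.005 µM zinc three times weekly to maturity. Raise the comparison wheat identically. Evidence for this rescue is limited, so measure yield in a small batch and calculate pot numbers from that.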